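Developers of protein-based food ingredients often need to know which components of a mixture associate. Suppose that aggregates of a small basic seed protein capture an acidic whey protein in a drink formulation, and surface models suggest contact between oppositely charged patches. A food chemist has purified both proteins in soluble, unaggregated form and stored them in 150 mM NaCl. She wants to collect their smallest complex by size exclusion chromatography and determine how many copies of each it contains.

An aggregate can hold a partner through many weak contacts at once, whereas a lone molecule may have only one. Salt screens that contact, and the column pulls the partners apart as they dissociate. Choosing 50 mM NaCl to keep proteins off the resin can therefore sacrifice the complex, which may persist at 5 mM and be mostly gone at 10 mM. The decisive choice is to start nearly salt-free.

1. Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use the same solution for mixing and elution. Carrying over just 3% storage buffer almost doubles the NaCl.

2. Before substituting buffers, calculate ionic strength as I = ½Σcz², where c is each ion's concentration and z its charge. The HEPES adds about 7 mM, while equally concentrated phosphate adds over 40 mM.

3. Combine the proteins with the smaller in twofold molar excess, leave them on ice for five minutes, and inspect for precipitation. Material that aggregates without salt is unsuitable.

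4. Run the mixture and each component separately, and identify co-elution by SDS-PAGE. Tolerate adsorption of free seed protein, but never treat its missing peak as evidence of binding. Recover it with high salt, then re-equilibrate thoroughly.

5. Repeat at 10, 20, 50 and 150 mM NaCl. The suggested thresholds have a slender experimental basis, and this series reveals the ones that apply.

6. Check the association away from the resin, because low salt encourages indiscriminate sticking. Begin native mass spectrometry near 5 mM ammonium acetate, as 20 mM may leave little complex, and derive copy numbers from the masses.

7. If charge-neutralized variants are available, test for weakened binding by microscale thermophoresis in running buffer plus 0.05% Tween 20.

Whether the same contact operates in the drink, strengthened by repetition across an aggregate, must be established separately.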